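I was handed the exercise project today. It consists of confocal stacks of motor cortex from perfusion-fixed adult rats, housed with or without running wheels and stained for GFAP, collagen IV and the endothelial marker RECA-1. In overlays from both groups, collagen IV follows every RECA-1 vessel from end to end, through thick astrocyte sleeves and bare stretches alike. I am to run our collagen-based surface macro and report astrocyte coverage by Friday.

My first concern is whether the macro will find the whole vessel surface, since that is my denominator. In perfusion-fixed rat brain, segments heavily wrapped in GFAP often show little collagen IV staining, even after pepsin. When that happens, the mask drops the best-covered segments and coverage comes out too low.

I would recognize that as RECA-1 continuing through an astrocyte sleeve while the collagen signal disappears. Here the two continue together in both groups. An independent label has already shown that collagen IV outlines these vessels, so I can use the macro as it stands.

I will build the surfaces from collagen IV alone. Then I will measure the offset between that surface and clearly apposed GFAP processes, choose a contact distance from it, and keep that distance for runners and sedentary rats. Each animal gets one value, calculated as 100 × surface area within that distance of GFAP / total vessel surface area.

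I will save an overlay for the methods figure and start the batch this afternoon.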